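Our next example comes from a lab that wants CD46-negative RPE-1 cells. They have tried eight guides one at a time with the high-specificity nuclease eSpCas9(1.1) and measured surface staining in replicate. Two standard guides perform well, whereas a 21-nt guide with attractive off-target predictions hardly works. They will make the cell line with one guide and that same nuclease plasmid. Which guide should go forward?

Keeping the 21-nt guide in the hope of a rescue would leave you sorting through mostly unedited clones. That hope is reasonable when the final editor is the matching D10A nickase. There, a weak nuclease guide can flourish with a partner, so you screen pairs directly before discarding anything.

But look at what this lab will use: one guide and the nuclease already tested. Their screen measured exactly the activity they need. Take the better of the two strong guides, let predicted off-targets settle a tie, and sequence the clones.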